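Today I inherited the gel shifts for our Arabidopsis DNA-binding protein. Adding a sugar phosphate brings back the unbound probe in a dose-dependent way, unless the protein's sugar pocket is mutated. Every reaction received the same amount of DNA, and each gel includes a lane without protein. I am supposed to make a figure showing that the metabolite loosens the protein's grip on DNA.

Normally I would plot unbound probe as release, but that also counts DNA spared from nonspecific precipitation. Either effect needs the pocket, so the mutant cannot distinguish them. I will measure free probe, discrete complex, wells and smear against the protein-free lane's total, counting the remainder as missing. If the complex stays constant while well or missing material returns, I should suspect improved solubility. Before writing "release," I need solution titrations on centrifuged samples, showing a Kd increase clearly beyond replicate error and any effect of a nonbinding analogue.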